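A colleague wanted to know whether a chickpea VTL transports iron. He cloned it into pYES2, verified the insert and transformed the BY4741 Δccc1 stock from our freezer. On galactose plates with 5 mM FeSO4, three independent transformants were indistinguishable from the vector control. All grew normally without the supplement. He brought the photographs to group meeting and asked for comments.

Most people would first tag the protein and run a blot. That can wait, because even good expression would leave this negative inconclusive. BY4741 can hide VTL rescue that is visible in the W303 derivative DY150, and his three transformants all test the same background.

He should borrow DY150 Δccc1 and its parent, rebuild his controls in them and repeat the spotting, scoring against the empty-vector mutant. Little evidence exists on how widespread the effect is, so only that retest will show whether it explains his plates.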